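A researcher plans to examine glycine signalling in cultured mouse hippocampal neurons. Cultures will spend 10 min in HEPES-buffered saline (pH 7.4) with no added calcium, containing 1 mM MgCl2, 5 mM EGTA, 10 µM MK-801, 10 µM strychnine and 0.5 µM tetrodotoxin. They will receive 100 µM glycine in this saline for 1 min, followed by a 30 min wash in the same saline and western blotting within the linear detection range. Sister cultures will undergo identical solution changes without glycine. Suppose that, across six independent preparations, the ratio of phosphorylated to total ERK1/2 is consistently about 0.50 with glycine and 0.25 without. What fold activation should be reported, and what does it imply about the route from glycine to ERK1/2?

I start with what the blot sees: ERK phosphorylation at harvest, reflecting kinase and phosphatase activity. If glycine did nothing, both sets should read about 0.25, since they share the solution changes and calcium withdrawal.

Could residual calcium supply the signal? EGTA binds slowly, but that matters near a channel mouth over microseconds, not in an equilibrated bath. With 5 mM EGTA at pH 7.4, trace contamination leaves roughly nanomolar free calcium or less, about a millionfold below normal. That cannot support meaningful influx.

I also wonder whether MK-801 has blocked every NMDA receptor, since it needs open channels. It may not have, but unblocked channels face magnesium, little glutamate and essentially no calcium to carry. Strychnine at 10 µM should suppress classical glycine receptors, and tetrodotoxin removes spiking.

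I would report a twofold increase in phosphorylated over total ERK1/2 (0.50/0.25), measured 30 minutes after glycine. The route does not require extracellular calcium entry, action potentials or strychnine-sensitive glycine receptors. That fits non-ionotropic signalling through the NMDA receptor's glycine site, although it neither identifies the receptor nor excludes calcium release from internal stores. Loss of the response with a glycine-site antagonist or GluN1 knockdown would support that assignment.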